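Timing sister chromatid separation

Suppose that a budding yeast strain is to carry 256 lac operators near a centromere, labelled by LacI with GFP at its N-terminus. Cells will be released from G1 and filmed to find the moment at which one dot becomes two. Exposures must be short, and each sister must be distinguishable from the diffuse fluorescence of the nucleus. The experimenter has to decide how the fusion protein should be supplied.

Supply it as a stable protein from a weak promoter. Place GFP-LacI, without any degron, behind the REV1 promoter, integrate the construct, and set the exposure using cells whose sisters have already parted, since these have the faintest dots that must be detected.

The tempting alternative is to keep the HIS3 promoter and clear excess protein with the CLN2 PEST degron. This reduces background about tenfold, to much the same level as REV1 expression. Its spots, however, are only about one-fifteenth as bright as those of the weakly expressed stable protein. A sister that escapes detection makes a separated pair look like a single dot, so separation can be scored late or missed.

If the experiment requires the degron for another reason, move GFP to the C-terminus of LacI. At low expression this brightens the degron fusion's spots about fivefold and cuts background by more than half, although it has not been shown to match stable protein. Timing separation does not require rapid turnover of the label, so choose the stable REV1 construct.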